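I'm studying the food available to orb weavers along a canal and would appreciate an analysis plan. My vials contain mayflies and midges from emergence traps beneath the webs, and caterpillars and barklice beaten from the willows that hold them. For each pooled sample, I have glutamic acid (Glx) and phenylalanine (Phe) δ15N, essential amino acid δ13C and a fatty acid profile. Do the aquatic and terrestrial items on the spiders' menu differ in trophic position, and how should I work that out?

The standard equation suits these samples. A separate term becomes necessary when you analyze spider tissue, because spiders appear to enlarge the Glx−Phe difference by roughly 1.9‰ instead of 7.6‰ and so come out about 0.75 too low. Your vials hold insects taken from traps and branches. No spider step leads up to them, so proceed normally.

1. Establish what supports each group. Use the carbon isotopes and fatty acids to see whether the mayflies and midges really depend on algae, since aquatic larvae can live on fallen leaves.

2. Estimate f, the proportion of protein originating in algae, for each sample from its essential amino acid δ13C. Assign litter-derived protein to the terrestrial side. Spend the most care here, because misjudging f by 0.1 changes the answer by about 0.15 of a level and could create a false contrast between habitats.

3. Work out each sample's producer value as β_mix = 3.4f − 8.4(1 − f). This assumes C3 land plants, such as your willows.

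4. Calculate **trophic position = 1 + (δ15N_Glx − δ15N_Phe − β_mix)/7.64**.

5. Obtain intervals by repeating the calculation with random draws of the inputs. Use your own errors for f and the measurements, and standard deviations of 0.6‰ for enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

6. Review the values against the animals' biology. Leaf-eating caterpillars should fall near 2, but omnivores can reach 2.5 or more, and insects feeding on microbes or detritus can approach 3. Those steps are real, so do not adjust β to force everything to 2.

7. Compare the aquatic and terrestrial groups, treating independent pools as replicates and carrying the uncertainty into the difference. Report each taxon too, since a habitat average can conceal quite different feeding habits.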